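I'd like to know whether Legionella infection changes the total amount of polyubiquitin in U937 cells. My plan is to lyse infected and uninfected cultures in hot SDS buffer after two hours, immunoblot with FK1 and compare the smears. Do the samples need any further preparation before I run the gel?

Whole lysates are right for this. Cytosolic signal becomes a concern in microscopy, where it may obscure a ring around a vacuole. Labs differ on whether that happens in U937 cells, so anyone counting rings should first check wild-type against dotA infections. You are measuring the total, and the cytosolic pool belongs in it. Isolating vacuoles would discard material you need.

Load equal protein, keep the exposure within the linear range, and normalize each smear to a total-protein stain. Go ahead and blot the unfractionated samples.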